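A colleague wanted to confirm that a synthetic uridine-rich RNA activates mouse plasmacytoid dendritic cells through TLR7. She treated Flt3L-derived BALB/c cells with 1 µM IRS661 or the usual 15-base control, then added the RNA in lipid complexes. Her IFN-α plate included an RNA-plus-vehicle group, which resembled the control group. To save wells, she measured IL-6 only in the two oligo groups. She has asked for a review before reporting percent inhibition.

The IL-6 percentage is not ready, because its denominator may be inflated. That 15-base control can trigger IL-6 and IFN-α on its own and increase agonist-driven IL-6 while hardly moving agonist-driven IFN-α. Her one check was therefore the one most likely to miss the activity.

She should repeat the experiment with a scramble of IRS661, also at 1 µM. It should keep the 20-base length, composition and full phosphorothioate backbone, lose the 5′ inhibitory motif, and gain no CpGs or guanine runs. Vehicle, scramble and antagonist each need wells with medium, lipid alone and complexed RNA, with both cytokines read throughout.

The scramble is acceptable if it induces nothing without RNA and tracks vehicle with RNA across independent cultures. She should replace it if it stimulates and lower both oligo doses if it inhibits. After subtracting unstimulated vehicle, she can calculate 1 − (antagonist/vehicle) and confirm that using the scramble as denominator agrees.

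Evidence about the old control is sparse, but including it in the repeat would show how it behaves in her cells.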